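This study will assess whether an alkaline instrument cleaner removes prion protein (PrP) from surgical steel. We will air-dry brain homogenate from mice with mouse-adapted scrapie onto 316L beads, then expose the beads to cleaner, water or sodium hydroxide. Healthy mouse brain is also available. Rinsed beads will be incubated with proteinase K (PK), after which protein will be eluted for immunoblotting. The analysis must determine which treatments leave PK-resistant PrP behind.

**Primary criterion.** We will define resistance as signal that survives PK on infected beads while disappearing from matched uninfected beads. A fall in molecular weight will not be required. Although resistant PrP in homogenate drops by about 6–8 kDa, PrP digested on steel can survive as fainter bands at its original positions. Rejecting those bands as failed digestion could pass an ineffective cleaner.

**Sample processing.**

1. Uninfected beads will be coated, dried and washed exactly as infected beads are.
2. Both bead types and both free homogenates will be prepared with and without PK.
3. Digestion will begin at 25 µg/mL for 30 minutes at 37°C, with shaking.
4. Reducing sample buffer will be added directly to each digest so that released fragments are kept.
5. After 10 minutes at 95°C, supernatants will be handled as infectious and loaded in equal bead equivalents.
6. Blots will be probed with a core antibody and read across 19–35 kDa.

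**Validity.** Before cleaning, both bead types must show clear PrP without PK. Digestion must clear the uninfected beads and uninfected homogenate, and must produce the shifted core in infected homogenate. The uninfected beads matter most, because their clearance shows that attachment alone does not protect normal PrP. If they retain signal, we will titrate PK and repeat.

**Scoring.** In valid runs, surviving PrP bands on cleaner-treated infected beads will count as residual contamination at either position. We will compare them with the water and sodium hydroxide groups, without setting a fixed ratio of digested to undigested signal.

**Limits.** Evidence for the unshifted pattern is narrow and qualitative, so we will first establish how our own untreated beads behave. Seeding activity will be checked by real-time quaking-induced conversion, using the largest bead load that leaves uninfected controls negative. Any claim that infectivity is lost will require a bioassay.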